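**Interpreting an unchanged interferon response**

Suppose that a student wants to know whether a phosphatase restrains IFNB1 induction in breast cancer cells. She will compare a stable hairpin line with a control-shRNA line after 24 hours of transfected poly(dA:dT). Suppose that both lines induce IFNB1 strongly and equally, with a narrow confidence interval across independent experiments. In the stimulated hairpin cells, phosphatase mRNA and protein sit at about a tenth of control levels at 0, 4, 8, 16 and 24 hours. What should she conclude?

She should conclude that depleting the phosphatase by about 90% has no detectable effect on IFNB1 induction under these conditions.

A negative result calls for more caution when silencing has been verified only in resting cells, because a silenced transcript can return during an assay. In tamoxifen-resistant T47D and MCF7 cells carrying an FGFR1 hairpin, a day of transfected poly(dA:dT) brings FGFR1 mRNA back, partly in the first line and fully in the second. When a target recovers in that way, an unchanged response is inconclusive.

Here, however, the measurements come from the stimulated cells themselves. They cover both transcript and protein, and they run from the addition of DNA to the harvest. The phosphatase was scarce throughout the period in which the response developed, so its recovery cannot explain the result. The hairpin did its job, and there is no reason to replace it.

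She should make the usual comparison between the two lines, give the IFNB1 ratio with its confidence interval and the depth of depletion, and report the result as negative.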